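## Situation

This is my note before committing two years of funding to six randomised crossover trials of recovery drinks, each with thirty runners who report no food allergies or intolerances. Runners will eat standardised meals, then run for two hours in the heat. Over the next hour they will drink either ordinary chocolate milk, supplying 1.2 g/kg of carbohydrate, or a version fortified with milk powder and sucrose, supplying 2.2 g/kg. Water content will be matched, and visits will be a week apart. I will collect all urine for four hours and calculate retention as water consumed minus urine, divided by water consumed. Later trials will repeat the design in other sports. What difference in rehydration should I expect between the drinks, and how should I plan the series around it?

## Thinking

The usual reasoning favours the fortified drink. More energy slows gastric emptying, water enters the blood gradually, and extra protein and salts help hold it there. I would expect less urine and so a higher retention score. But that score was devised for drinks that are almost completely absorbed, with the kidney as the main exit. Does that hold here?

Water volume is matched, meals are standardised, and a week should remove carryover. Continued sweating should be similar between visits. Those do not worry me, so I turn to the dose.

A 70 kg runner gets 84 g of carbohydrate from roughly 800 mL of ordinary chocolate milk, including perhaps 40 g of lactose. The fortified version supplies 154 g. Milk powder is about half lactose, so if it provides half the added carbohydrate, lactose reaches around 75 g. That is the content of a litre and a half of milk, taken within an hour in a strongly hypertonic drink.

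My runners report no intolerance, but that describes everyday portions. Many people with low lactase manage a glass of milk without noticing, and two hours of running in the heat can further impair absorption. Unabsorbed sugar would hold water in the bowel, draw more from the circulation, and could cause diarrhoea.

My formula counts all that water as retained. Worse, losing water into the gut makes the kidneys conserve it, so poorer rehydration would improve the score. Weighing would catch stool losses once passed but miss fluid still in the bowel. Six trials could reproduce the same artefact beautifully.

I am fairly confident that fortification will reduce urine, but I expect little true benefit, and there is a substantial risk of worse rehydration with gastrointestinal upset. I will fund only a small crossover pilot now, using the full dose after the actual heat run, and judge it on plasma volume recovery and on stool losses and symptoms through the following day. If the gut is taking the water, I will reformulate with lactose-free ingredients before committing to the series.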